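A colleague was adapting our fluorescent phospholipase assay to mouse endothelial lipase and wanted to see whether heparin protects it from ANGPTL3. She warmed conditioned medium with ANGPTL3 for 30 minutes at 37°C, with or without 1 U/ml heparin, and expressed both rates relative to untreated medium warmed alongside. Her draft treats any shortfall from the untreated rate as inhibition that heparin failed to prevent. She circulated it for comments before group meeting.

Review: That shortfall cannot yet be assigned to ANGPTL3. With soluble human enzyme, this much heparin blocks the inhibitor but cuts the activity half-life by around 40%. A fully protected sample can therefore show only about 60% of the untreated rate after half an hour.

Repeat the assay with a heparin-only sample warmed for the same period. Residual inhibition is 1 − (rate with both additions / rate with heparin only). Evidence for the destabilization is limited, and mouse enzyme may differ, so also follow heparin-only and untreated medium over time.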